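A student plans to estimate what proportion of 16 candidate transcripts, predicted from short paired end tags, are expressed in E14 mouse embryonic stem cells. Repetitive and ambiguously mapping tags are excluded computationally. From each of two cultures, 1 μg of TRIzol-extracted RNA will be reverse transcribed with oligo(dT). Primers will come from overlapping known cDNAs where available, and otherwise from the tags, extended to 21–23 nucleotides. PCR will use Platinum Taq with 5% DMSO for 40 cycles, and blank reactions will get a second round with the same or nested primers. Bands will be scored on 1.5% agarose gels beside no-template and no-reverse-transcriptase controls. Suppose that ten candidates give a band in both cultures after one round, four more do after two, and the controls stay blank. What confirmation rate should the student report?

I start with what a band tells me: two primers have amplified something, whose identity the gel doesn't establish. What would I see if a candidate were absent? The tube would still hold cDNA from thousands of other transcripts, and any mispriming event creates a perfect template for later cycles.

Is that likely enough to matter? Primers of 21–23 nucleotides, unique mapping and a hot-start enzyme all help, so I expect many first-round bands to be real. But tag-derived primers leave little freedom for good design, and unique mapping doesn't prevent partial matches at their 3′ ends. After 40 cycles, and especially 80 with the same primers, unrelated bands are quite plausible. Nesting helps considerably, but only some reactions may get it. Each false band adds about six percentage points.

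Would the controls warn me? Neither contains cDNA, so both would stay blank, and the same mispriming could recur in both cultures. Size is also a weak check, because end tags don't reveal splicing and therefore don't predict product length.

I also wonder about primers taken from overlapping known cDNAs. If they sit within shared sequence, even a correct product could come from the known transcript.

So I would report that 14 of 16 candidates (87.5%) gave bands, ten (62.5%) in the first round, but I wouldn't call either figure a confirmation rate. That requires sequencing the products and counting those whose sequence between the primers matches the predicted locus and distinguishes the candidate. The four second-round bands are the most doubtful.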